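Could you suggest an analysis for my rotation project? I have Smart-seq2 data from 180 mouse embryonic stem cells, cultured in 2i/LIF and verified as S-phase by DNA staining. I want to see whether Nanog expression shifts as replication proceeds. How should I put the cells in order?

Most people would start with Seurat's CellCycleScoring, but it can label over half of such cells G1, well above the quarter expected from zero-centered scores. G1 merely means both scores were negative, so keep those cells. The rare S and G2/M calls generally indicate early and late S. Proportions are uncertain, so check against your staining.

Borrowed progression markers are unreliable too. Sequence DNA and RNA from the same new cells, including G1 controls, calculate each genome's percentage replicated, and order your existing cells using genes that track that percentage.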